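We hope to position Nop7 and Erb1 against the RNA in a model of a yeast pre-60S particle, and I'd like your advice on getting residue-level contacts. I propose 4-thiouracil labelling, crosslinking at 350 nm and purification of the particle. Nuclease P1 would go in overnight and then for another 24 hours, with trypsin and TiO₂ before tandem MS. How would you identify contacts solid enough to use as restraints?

Get the adduct list right first. Include +306.0253 Da, the monophosphate product you'd predict from P1, and +385.9916 Da, which has a second phosphate. The latter is the most commonly identified after this treatment, so leaving it out could cost you restraints. Its extra phosphate is usually part of the nucleotide, though I can't tell you how it gets there.

Set missed cleavages to two, and process the files with and without the second mass at a 1% false discovery rate. Only that comparison will show whether you gain anything.

For each prospective restraint, require fragments that locate the crosslinked residue. If they put the additional phosphate on some other serine, threonine or tyrosine, you have a crosslinked phosphopeptide, and that phosphorylated residue shouldn't be restrained to RNA.

Hold back unclear matches until you've compared lambda phosphatase and mock aliquots, treated before TiO₂. Expect the adduct to remain first as ordinary phosphopeptides decline. Each restraint will still need its own good spectrum.

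Keep +385.9916 Da if it delivers further convincing matches, and model with those you can localise.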